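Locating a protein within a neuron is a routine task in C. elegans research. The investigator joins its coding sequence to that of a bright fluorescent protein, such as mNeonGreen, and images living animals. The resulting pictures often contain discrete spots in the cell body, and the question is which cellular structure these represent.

Spots arise wherever fluorophores concentrate, including where they aggregate by themselves. Limited evidence from head neurons shows that mNeonGreen, though monomeric in vitro, forms largely immobile foci without any partner. Overexpression makes them prominent, but weaker foci remain at single copy, so reducing dose or changing termini may preserve them. Monomeric EYFP (A206K) remains diffuse. Therefore, image the tag alone under matched promoter, expression, cell and age conditions, and remake the fusion with monomeric EYFP at near-native levels. Assign a structure only to spots that survive replacement, are absent from the control, and coincide with its marker.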